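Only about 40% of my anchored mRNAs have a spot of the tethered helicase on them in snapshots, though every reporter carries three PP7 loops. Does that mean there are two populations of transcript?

No, one population with intermittent binding or incomplete labelling could easily give 40%. If each of three loops independently carried a visible helicase just 16% of the time, you'd see about that figure.

I'd consider these causes, in order:

- The loops are only occupied part of the time. Despite its tight binding in vitro, even tandem PCP can leave a loop within seconds in cells, so snapshots miss mRNAs between visits. Occupancy should rise with expression across cells. A tandem dimer helps at low concentrations, and any other PCP construct will compete.
- You're missing bound helicase, because a few fluorophores are easily unlabelled, bleached or lost in background. Image that channel first with a longer exposure. If it's Halo-tagged, try 100 to 200 nM ligand for 30 minutes.
- Some RNA spots really lack the loops, particularly if the helicase triggers decay and leaves anchored fragments. Compare an ATPase-dead mutant, or use smFISH against both ends.

The quickest discriminator is to follow individual mRNAs every 2 seconds for 5 minutes, since your fusion's exchange rate is unknown and slower imaging can miss visits. Count those that colocalise for at least 8 seconds at least once. Switching between occupied and empty, with a total well above 40%, supports one population. Persistently empty RNAs may just have misfolded loops, so I'd only propose two classes if they also differ in something independent, such as translation.

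Then try PCP with the same tag but no helicase, at similar expression. If that also gives about 40% in snapshots, the limit is binding or detection. If it's much higher, suspect the fusion or its activity. Shift one channel by a couple of microns to estimate chance overlap.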